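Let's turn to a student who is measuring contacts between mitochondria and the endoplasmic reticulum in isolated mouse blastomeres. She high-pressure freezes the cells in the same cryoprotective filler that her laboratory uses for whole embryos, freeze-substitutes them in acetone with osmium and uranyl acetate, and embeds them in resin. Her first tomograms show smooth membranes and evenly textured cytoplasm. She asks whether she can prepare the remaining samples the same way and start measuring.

Yes, she can. Ask yourselves what surrounds those membranes when the electrons pass through. It is resin. The water has been replaced, and her contrast comes from heavy metals.

When would an inherited recipe worry us? It would if she were imaging frozen, hydrated lamellae with DMSO and ethylene glycol still in the cytoplasm. Protein is then seen against that solvent, and giving a small cell a whole embryo's dose sacrifices contrast. There you would seek the lowest concentration that reliably vitrifies. Here, thinning the filler offers no such benefit and could invite ice damage.

So she keeps her protocol. She screens every block for the net-like pattern that ice crystals leave behind. She samples fields systematically from a random start, so that attractive contacts aren't favoured. She segments both organelles, fixes a distance cutoff in advance, and calculates the fraction of mitochondrial surface lying within that distance of the reticulum. Finally, she summarises by embryo, because many tomograms of one embryo still represent only one embryo.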